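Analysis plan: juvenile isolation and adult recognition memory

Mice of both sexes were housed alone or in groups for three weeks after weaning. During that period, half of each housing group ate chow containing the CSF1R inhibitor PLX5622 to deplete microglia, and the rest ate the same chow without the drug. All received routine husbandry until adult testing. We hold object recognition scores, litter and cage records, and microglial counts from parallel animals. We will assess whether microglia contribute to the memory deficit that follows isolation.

We first considered whether the control treatment could have helped produce the deficit. That concern arises when newborns receive injected liposomes, because microglia engulf even empty ones, and anesthesia and injection add further challenges. Stressed controls may then reflect a combined insult, and separating its parts takes saline and uninjected groups under both rearing conditions. Here, the drug was delivered in food. Control mice experienced no particles, needle or anesthetic, so the standard two-by-two analysis is appropriate.

We will model recognition scores by housing, diet, sex and their interactions, accounting for litter and cage. For each diet and sex, the isolation effect will be the isolated mean minus the group-housed mean. The primary contrast will be the isolation effect on drug chow minus that on control chow, reported with a 95% confidence interval.

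A deficit on control chow that diminishes with the drug will be read as support for microglial involvement. We will confirm depletion from the counts and report the drug's effect in group-housed mice, since a gap can also narrow when the comparison animals get worse.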